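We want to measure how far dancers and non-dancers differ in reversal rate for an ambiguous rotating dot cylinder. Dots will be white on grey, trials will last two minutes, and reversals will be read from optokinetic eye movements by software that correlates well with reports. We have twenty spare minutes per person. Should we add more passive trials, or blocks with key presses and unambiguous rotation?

Your answer depends on the spacing between automated counts, which correlation doesn't certify. Proportional misses narrow that spacing, evenly scattered false alarms raise the floor, and neither averages away. Extra passive trials could just make you more confident that the groups are closer than they really are.

In binocular rivalry, modest evidence shows eye-based rates running high for slow switchers and low for fast ones, probably from those two errors. Cylinders may behave similarly, so take the second option and find out.

In both groups, collect reports on ambiguous cylinders and play real reversals at varied rates. Fit detected against reference rates, and inspect the misses before assuming that short percepts are responsible. With matching errors, report the raw gap and that gap divided by the slope. With unequal errors, subtract each group's intercept and divide by its slope before comparing.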